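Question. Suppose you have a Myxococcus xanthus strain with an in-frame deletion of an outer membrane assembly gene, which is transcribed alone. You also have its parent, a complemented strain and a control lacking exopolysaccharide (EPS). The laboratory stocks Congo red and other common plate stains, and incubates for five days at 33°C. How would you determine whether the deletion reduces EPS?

Model answer. Polarity on downstream genes is the usual concern, but this deletion is in frame and the gene has its own transcript. More important is that a plate stain accompanies living cells throughout their growth. A marker with that much access can change what it reports. In fly pupae, for example, some fluorescent actin reporters alter the speed of the fat cells they are used to follow.

Here the cells may have a weakened envelope, and Congo red at the routine 20–30 µg/mL can inhibit such mutants. A sparse, pale spot would make normal EPS production look deficient. Rescue by complementation would not decide the matter, because restoring the gene also restores dye resistance.

I would plate tenfold dilutions in triplicate on 1.5% agar with and without Congo red, and compare the strains' plating efficiencies, calculated as counts with dye divided by counts without. I would assess EPS on separate 0.5% agar plates containing 50 µg/mL calcofluor white or 20 µg/mL trypan blue, confirming that the negative control stains poorly. Reduced EPS requires weaker staining with both, despite comparable growth.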